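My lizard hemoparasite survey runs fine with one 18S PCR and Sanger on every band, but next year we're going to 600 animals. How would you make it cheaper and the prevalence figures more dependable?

I'd stop sequencing every band and put some of the savings into measuring what the PCR misses. One reaction can miss light infections, and a clean Sanger read can hide a second parasite, so your present method probably undercounts even when it runs well.

Use this year's sequences to choose or design a specific assay for each genus you need to report, and validate it on about 50 archived samples, including negatives and artificial mixtures. Don't count lizards that read as Schellackia or Lankesterella as Hepatozoon negatives, because HepF300/HepR900 can favor those genera in mixed infections. Other primers may differ, which your mixtures will show. Score such animals as Hepatozoon undetermined until retested with hemogregarine-specific primers, such as HEMO1/HEMO2, or a validated melt-curve qPCR.

Then screen all 600 in 96-well plates with 10 µL reactions. Salt extraction or Chelex costs much less than columns, but compare it with your current method on weak positives first. Aim for 20 to 50 ng of DNA per reaction, and put an extraction blank, a no-template control and a weak positive on every plate.

Sequence around 15 to 20% of positives, spread across host species and sites, plus any odd bands. Enzymatic cleanup and one direction are enough for known haplotypes, with both directions for new ones. Keep your broad PCR running on a random subset to catch unexpected parasites.

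For dependability, extract from blood, since tail tips miss more infections, and run a host gene on the negatives so that failed extracts aren't counted as uninfected animals. Repeat the screen twice more on a random 100 to 150 samples, which lets you estimate detection probability and correct prevalence with an occupancy model. Make smears from every lizard and read about 100 blind, since they reveal parasites your primers never detect. Report confidence intervals by species and site, remembering that 30 animals can leave you with about 17 percentage points either way.

If you need lineage prevalence or mixed infections are common, get a quote for indexed amplicon sequencing, which can beat Sanger on price with several hundred positives, though it shares your primers' bias. Use qPCR if you also want intensity or gel labour is your main cost. Pooling in fours or fives is worthwhile only below roughly 10% prevalence, and it sacrifices some of the light infections you're trying to recover.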